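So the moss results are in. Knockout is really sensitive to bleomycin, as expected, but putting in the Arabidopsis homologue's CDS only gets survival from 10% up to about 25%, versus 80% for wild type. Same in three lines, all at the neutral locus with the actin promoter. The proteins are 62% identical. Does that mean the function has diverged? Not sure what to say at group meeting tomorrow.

Not necessarily. You have reproducible partial rescue, which suggests some conserved function, but you can't attribute the shortfall to divergence until the moss CDS rescues fully from the same promoter and locus. Three matching lines rule out a one-off, though they share any design flaw, and 62% identity is compatible with either outcome.

I'd consider these explanations, in this order:

- The Arabidopsis protein may be scarce or mislocalised. Check the transcript by RT-qPCR, then the protein with an antibody or tagged version. If levels are low, try codon optimisation.
- The cassette may not reproduce native expression. If the moss CDS also rescues poorly, knock both CDSs into the native locus.
- The protein may work poorly with moss partners. This becomes the best explanation if the moss CDS rescues at comparable protein levels, and domain swaps could then locate the difference.

Start the moss CDS control now, tagging both versions identically. Meanwhile, run a bleomycin dose series, because a single dose can exaggerate or hide the extent of rescue.

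Tomorrow, show the three lines individually and say: "The Arabidopsis gene partially complements the knockout, raising survival from 10% to 25%, against 80% for wild type. Next we'll test whether the gap reflects expression or divergence."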